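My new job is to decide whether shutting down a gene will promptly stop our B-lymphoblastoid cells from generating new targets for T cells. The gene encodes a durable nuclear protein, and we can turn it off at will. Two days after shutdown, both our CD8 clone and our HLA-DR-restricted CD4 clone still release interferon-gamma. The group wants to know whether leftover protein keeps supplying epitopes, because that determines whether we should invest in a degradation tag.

Lingering recognition could reflect old surface complexes or newly loaded ones. Switching the gene back on would only time the rebuilding of supply. I need to clear the surface and see what returns.

Ice-cold citrate/phosphate can do that even for class II, given 20 minutes, and the cells can go on presenting. I will treat PBS-washed cells with 0.131 M citric acid plus 0.066 M Na2HPO4, pH 3.1, either at shutdown or 48 hours later. Then I will neutralise with medium, wash thoroughly and reculture with expression off.

Aliquots taken from time zero over several days need fixing (1% paraformaldehyde, 10 minutes), quenching (0.2 M glycine, 10 minutes) and washing. I will divide their responses by those of matched unstripped cells, subtracting antigen-negative background from both.

Early stripping may allow transient class I recovery, probably from residual RNA and internal complexes. After late stripping, substantial class II recovery with little class I would favour the tag. Our epitopes are untested, so I must verify initial loss, survival, unsaturated responses and restoration by added peptide.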